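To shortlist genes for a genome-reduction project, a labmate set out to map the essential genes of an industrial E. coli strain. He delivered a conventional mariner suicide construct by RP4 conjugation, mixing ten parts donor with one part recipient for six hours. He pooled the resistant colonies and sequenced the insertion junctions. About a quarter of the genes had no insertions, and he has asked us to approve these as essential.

The detail that matters is the tenfold donor excess, maintained for hours with a construct that lacks entry exclusion. Recipients can die from repeated mating under those conditions. The resulting library may be so sparse that dispensable genes escape insertion by chance, so the list cannot yet be approved. Sequencing harder will not recover dead mutants.

He should give the transposon an RP4 trbK cassette that is expressed in the production strain, allowing recipients to limit further mating once the DNA arrives. As retained trbK might alter fitness, he should also try it in the backbone, where protection has not been established.

Each construct, including the original, needs triplicate matings at 1:1 and 10:1 with the same recipient input and duration. After counterselection, he should record insertion mutants per mating and divide viable recipients by a donor-free control. Poor survival at 10:1 that improves with trbK would point to lethal zygosis.

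He can then remake the library under the most productive condition, verify that unique insertion sites have increased, and reassess which genes remain empty.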